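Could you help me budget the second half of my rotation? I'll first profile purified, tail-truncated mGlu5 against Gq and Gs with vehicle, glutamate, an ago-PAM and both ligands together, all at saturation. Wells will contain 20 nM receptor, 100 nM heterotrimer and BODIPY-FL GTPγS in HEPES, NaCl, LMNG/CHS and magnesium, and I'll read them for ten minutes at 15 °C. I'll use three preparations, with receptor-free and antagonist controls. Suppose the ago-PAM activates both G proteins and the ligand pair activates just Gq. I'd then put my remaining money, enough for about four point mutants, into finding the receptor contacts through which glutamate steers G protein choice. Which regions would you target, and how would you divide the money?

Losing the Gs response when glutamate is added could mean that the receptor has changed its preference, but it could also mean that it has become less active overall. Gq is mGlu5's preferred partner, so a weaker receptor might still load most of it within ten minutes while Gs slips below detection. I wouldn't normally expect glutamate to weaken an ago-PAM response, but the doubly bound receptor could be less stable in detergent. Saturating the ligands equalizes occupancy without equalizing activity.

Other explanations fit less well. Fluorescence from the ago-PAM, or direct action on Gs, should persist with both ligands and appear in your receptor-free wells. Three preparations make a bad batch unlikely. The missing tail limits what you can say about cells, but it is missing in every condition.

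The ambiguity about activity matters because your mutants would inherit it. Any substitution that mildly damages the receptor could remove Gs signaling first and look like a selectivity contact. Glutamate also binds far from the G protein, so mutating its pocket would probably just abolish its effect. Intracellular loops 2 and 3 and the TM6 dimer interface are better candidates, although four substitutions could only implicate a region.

Before paying for any of them, ask what every well shares that the receptor would not meet in a cell. All of them hold a membrane protein in LMNG/CHS. If micelles can weaken the doubly bound receptor, they might also alter which partners it accepts. The loss of Gs could then be reproducible, and even look selective at matched Gq activity, without occurring in a bilayer. I cannot tell whether that happens here, and further measurements in detergent would not tell you.

Use roughly a quarter of the money to put the same receptor into bicelles and rerun vehicle, each ligand and the pair against Gq and Gs. Compare initial rates above the bicelle baseline, so that general weakening is not mistaken for steering. If Gs activation returns with the pair, report an environment-dependent loss and order no mutants. If Gs still falls while Gq holds, spend the remaining quarters on one mutant each in loop 2, loop 3 and TM6.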